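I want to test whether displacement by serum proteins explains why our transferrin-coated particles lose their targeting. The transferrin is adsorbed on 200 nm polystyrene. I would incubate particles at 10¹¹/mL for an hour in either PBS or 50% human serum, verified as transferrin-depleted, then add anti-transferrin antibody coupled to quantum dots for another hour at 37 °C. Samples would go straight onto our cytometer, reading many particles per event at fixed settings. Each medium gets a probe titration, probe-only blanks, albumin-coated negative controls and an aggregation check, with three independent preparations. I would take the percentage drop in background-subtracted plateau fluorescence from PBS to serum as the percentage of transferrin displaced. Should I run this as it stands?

If serum displaces transferrin, fewer antibodies will bind to your particles and the plateau fluorescence will fall. What matters is whether it could also fall with the transferrin still attached.

Competition from serum transferrin could do that, but you have verified depletion, and titrating to a plateau addresses probe consumed in solution. Your blanks and albumin-coated particles cover background from free quantum dots and nonspecific binding in each medium. Reading many particles per event requires comparable particle numbers, which your matched concentrations, fixed settings and aggregation check support.

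Serum proteins can also adsorb between and over the transferrin molecules. An antibody carrying a quantum dot is bulky, and it needs an exposed epitope. If half the transferrin left, you would see roughly half the signal. If all of it stayed but half were covered, you would see the same. Extra probe cannot be relied on to penetrate a persistent protein layer, so both cases can give a clean, lower plateau. The albumin particles have no transferrin to cover, and independent preparations would simply reproduce the ambiguity.

Covering would also obstruct the transferrin receptor, making it a direct rival explanation for your loss of targeting. Your assay measures antibody-accessible transferrin, whereas displacement has to be established by following the protein itself.

So I would not run it as it stands. Coat the particles with radiolabelled transferrin, keep the same media and total incubation time, then separate particles from medium and count both fractions. Calculate displacement from the fall in transferrin retained per particle relative to PBS, correcting for particle recovery so that losses during separation do not count as displacement. Run your antibody assay on parallel aliquots. Matching falls in retained label and fluorescence would support displacement, while retained label with reduced fluorescence would indicate transferrin that is still present but hidden or altered.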